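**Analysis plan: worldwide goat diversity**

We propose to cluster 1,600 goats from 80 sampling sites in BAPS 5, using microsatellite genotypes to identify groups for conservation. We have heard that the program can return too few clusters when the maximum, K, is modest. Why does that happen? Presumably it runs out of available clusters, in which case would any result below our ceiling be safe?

A result below the ceiling can still be wrong. In large, worldwide human microsatellite data, a modest K can lose about half the clusters with room to spare, because the search fails in a way that depends on its starting partition. Why a higher ceiling helps is less certain. It probably captures small groups by splitting the sample more finely at the outset, though a longer, more varied search may contribute.

The effect is not established in goats, but a benchmark costs little. We will cluster whole sites ten times at K = 30 and retain the best log marginal likelihood. Animals, loci, model and the default uniform prior will stay fixed, making individual-level scores directly comparable.

We will then cluster individual goats, starting from the best site partition if the software permits. Otherwise, whenever the default search scores below the benchmark, we will raise K, into the high hundreds and beyond 800 if needed. When the score matches or exceeds the benchmark, the best partition will define our candidate conservation groups.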